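A label can miss an abundant protein when the places where it attaches are out of reach.

Users who biotinylate cell surfaces meet this with the mouse membrane protein TMC1. It reaches the surface but takes up little label, probably because the lysines that the reagent needs lie against the membrane or are tied up in salt bridges. Close relatives label well.

Microscopists meet it with neuronal nitric oxide synthase. After routine fixation, many hippocampal neurons containing the enzyme fail to stain, probably because fixation covers the antibody's sites. Brief, weaker fixation reveals them. In both cases, poor detection passes for a biological fault.

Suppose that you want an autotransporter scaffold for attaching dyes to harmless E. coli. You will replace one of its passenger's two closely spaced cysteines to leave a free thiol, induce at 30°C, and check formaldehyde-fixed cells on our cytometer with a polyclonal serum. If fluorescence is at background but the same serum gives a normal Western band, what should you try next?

Here too, location is being inferred from a label's access. Like TMC1, your variant may label quite differently from a near relative, and like the neuronal enzyme, it is probed after fixation. You could discard a perfectly good scaffold. Gentler fixation is no assured cure, however, because the mutation itself probably hides the epitopes by changing the fold.

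A single replacement can remove all polyclonal staining from a passenger that remains exported and functional, so test exposure by another route before redesigning. Insert a triple FLAG tag near the passenger's C terminus, away from the substitution, in both parent and variant, and confirm unchanged expression. Co-stain intact cells for tag and passenger, bringing untagged and export-defective controls in the same strain. Tag signal without serum signal means that your scaffold is on the surface.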